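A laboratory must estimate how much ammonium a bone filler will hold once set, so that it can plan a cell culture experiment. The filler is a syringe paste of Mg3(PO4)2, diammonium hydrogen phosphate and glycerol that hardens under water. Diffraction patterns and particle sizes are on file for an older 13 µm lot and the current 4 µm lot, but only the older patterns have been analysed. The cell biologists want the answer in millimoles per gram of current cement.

A quick estimate would borrow the older lot's struvite content, raise it to allow for finer powder, and convert that to ammonium. It would probably assign the ammonium to the wrong mineral. In a glycerol paste, fine powder can almost eliminate struvite in favour of dittmarite without increasing conversion. Struvite needs six crystal waters and dittmarite only one, and all that water must enter from outside. Narrow pores and an early hard skin appear to restrict it, even in small pieces.

Build the estimate as follows.

1. Confirm each lot's size by laser diffraction in isopropanol. Check that salt content and powder-to-liquid ratio match.
2. Use specimens immersed at 37 °C for three and seven days. Fit struvite, dittmarite, newberyite and residual Mg3(PO4)2 by Rietveld refinement.
3. Divide their weight fractions by 245.4, 155.3, 174.3 and 262.9 g/mol respectively, giving S, D, N and R.
4. Calculate ammonium as 1000(S + D) millimoles per gram of crystalline material. This excludes dissolved salt and amorphous matter, and it does not give a release rate.
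5. Compare magnesium conversion using P/(P + 3R), where P = S + D + N. Similar values with different products mean that milling changed the hydrate rather than the extent of reaction.

If the cells are meant to meet a struvite cement, return to coarse powder. Sieve crushed material below 355 µm and dry-mill for about an hour, aiming for 13 µm. Should injection be difficult, replace a quarter with 3–4 µm powder, separately milled in ethanol and dried. Keep the lowest fines content that gives acceptable plateau force in the intended syringe, and repeat the force and phase measurements after storage.

The evidence for this behaviour comes from one recipe, so use the current lot's own patterns for the final figure. A higher struvite content has not been shown to be biologically better.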